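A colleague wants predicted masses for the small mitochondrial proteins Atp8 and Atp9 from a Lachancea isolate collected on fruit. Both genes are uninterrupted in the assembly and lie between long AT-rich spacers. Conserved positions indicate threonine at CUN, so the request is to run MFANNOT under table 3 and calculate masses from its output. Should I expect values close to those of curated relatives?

Misplaced splice junctions would normally be my first concern, but neither gene has an intron.

Mass depends on both composition and extent, though, and I'd be using one input to settle the two. An input picked to get the units right may also alter where a program starts counting them, giving a plausible total for the wrong stretch.

Picking table 3 for threonine also makes AUA methionine, and MFANNOT then admits it as a start without evidence that it initiates. These spacers could easily provide one in frame. I can't tell yet whether either gene is affected, but any extension would raise the prediction by roughly 110 Da per residue. My colleague might mistake the lighter, real protein for a cleavage product.

Since table 3 lets MFANNOT move starts upstream to AUA, I'll define both genes with `-g 4`. Comparing the two runs will show whether it mattered here. Translation is a separate decision: some yeasts with threonine at CUN apparently retain isoleucine at AUA, so I'll examine conserved positions for that too. After confirming the AUG starts against homologs, I'll translate with table 3, amended at AUA if necessary, and calculate masses from those sequences.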